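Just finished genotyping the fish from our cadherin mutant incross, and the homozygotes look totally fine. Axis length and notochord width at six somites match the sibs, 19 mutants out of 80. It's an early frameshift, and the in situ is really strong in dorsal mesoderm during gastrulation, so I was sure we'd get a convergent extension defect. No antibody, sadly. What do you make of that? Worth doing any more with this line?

Yes, it's worth one more generation, and my first bet is maternal rescue. Your homozygotes came from heterozygous mothers, and deposited cadherin RNA or protein can last through gastrulation, however strong the zygotic expression. With 19 of 80, you aren't missing a class of dead mutants.

Run an in situ or RT-PCR on two- to eight-cell embryos this week, though a negative won't exclude maternal protein. Start raising homozygotes now, since that takes about three months. Then cross mutant females to heterozygous males, which gives maternal-zygotic mutants and heterozygous controls in one clutch. If the homozygotes die or are infertile, germline replacement is the fallback.

Next likeliest is cover from another cadherin, through ordinary redundancy or because decay of the frameshifted transcript upregulates related genes. Do qPCR for your gene and its closest coexpressed relatives on genotyped bud-stage embryos, comparing against wild types because heterozygotes can compensate too. Reduced transcript with raised relatives suggests transcriptional adaptation, which a promoter or whole-locus deletion should avoid. Unchanged relatives could still be redundant, so target the best candidate with three guides in your incross and see whether the mutants suffer most.

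The allele could also make functional protein by skipping the exon or using a downstream start. Sequence the mutant cDNA and check for in-frame products. A restart is less worrying in a cadherin, as it would usually lose the signal peptide.

While the fish grow, try a vangl2 or wnt11f2 morpholino dose that barely affects wild types, which can expose a hidden requirement. Measure at bud stage using tbxta, dlx3b and ctslb probes, since a mild delay can recover by six somites. Aim for about 20 per genotype, photographing before you genotype so the scoring is blind.

If maternal-zygotic embryos from a convincing null look normal even when sensitised, one longer shot remains. Uniform loss can leave adhesion balanced between neighbours, hiding a role that depends on differences between them. Transplant labelled mutant cells into wild-type prospective dorsal mesoderm and vice versa, with same-genotype controls, and score intercalation by the genotype of each cell and its neighbours. If that's normal too, I'd freeze sperm and move on.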